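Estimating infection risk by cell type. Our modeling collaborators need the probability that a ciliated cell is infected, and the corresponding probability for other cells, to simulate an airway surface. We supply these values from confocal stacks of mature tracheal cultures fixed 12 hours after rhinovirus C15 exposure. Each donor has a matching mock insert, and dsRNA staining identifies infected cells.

1. Stain FOXJ1 alongside dsRNA, acetylated α-tubulin and nuclei. Infected ciliated cells can lose apical tubulin yet retain FOXJ1. Sorting by tufts would transfer them to the other class, lowering the ciliated risk and inflating the other.
2. Set FOXJ1 thresholds on the donor's mock, where tufts remain a useful reference.
3. Match signals to nuclei through full-depth stacks at steps of 1 µm or less, so that a neighbor's nucleus is not credited.
4. Class all FOXJ1-positive cells as ciliated, infected or not. Include and flag clearly tufted FOXJ1-negative cells, and list untraceable cells separately.
5. Log tubulin as apical, dispersed or absent, because its condition is an outcome of infection.
6. For each donor and class, divide infected cells by all scorable cells in that class. Tell the modelers that shed cells are missing.
7. Validate before sending, since experience elsewhere is mixed. FOXJ1-positive cells should lack tufts more often when infected than in neighbors or mocks; otherwise immaturity may explain them. Frequent flags among infected cells suggest that FOXJ1 is unstable.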